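In reconstituted mismatch repair, the polymerase-only background does not stay constant as proteins are added. With purified budding yeast proteins on a nicked, mispaired plasmid, Pol delta restores a diagnostic restriction site without any nuclease by displacing the nicked strand. Msh2-Msh6 in slight molar excess over PCNA reduces this product to almost nothing. Adding the nuclease Exo1 or Rad27 then brings product back. Assuming a fixed background therefore overestimates the no-nuclease reaction and understates the nuclease's contribution. Be alert whenever strand displacement can generate your signal and you add a PCNA-binding protein at levels comparable to PCNA, even somewhat below it.

Strong suppression requires the Msh6-PCNA interaction and does not require mispair binding. One possible explanation is that Msh2-Msh6 ties up limiting PCNA.

1. Check your own concentrations without nuclease. Run the core mix (Pol delta, PCNA, RFC and RPA) alone, with Msh2-Msh6, and with Msh2-Msh6 plus PCNA in clear molar excess over it. Product that appears, vanishes and returns confirms suppression.

2. If you see suppression, first try the Msh2-Msh6 reaction without nuclease as your baseline for nuclease activity, instead of subtracting the core-only signal.

3. To relieve suppression, raise PCNA above Msh2-Msh6 or lower Msh2-Msh6. Some inhibition persists even at about 0.4 Msh2-Msh6 per PCNA trimer.

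4. For the repair experiment, a workable design is core alone, with Msh2-Msh6, with nuclease, and with both. About 1 fmol Exo1 or 5 pmol Rad27 per 10 µL supports repair. Expect displacement product from the core, almost nothing with Msh2-Msh6, and mature product with both additions.

5. Read mobility as well as yield, and report total cut DNA and mature product separately. Displacement leaves a flap that slows the fragment carrying it, while the other fragment runs normally.

6. Do not take recovered yield or normal mobility as proof of mismatch-directed repair. Without Msh2-Msh6, that same 5 pmol of Rad27 gives either mixed or flap-free products, and the yield can exceed that of the complete reaction. A workable test of recognition is to substitute Msh2-Msh6-F337A, which cannot bind mispairs, in the complete Rad27 reaction, where it gives no repair.

This drop in signal needs a displacement background, so do not expect it with Pol epsilon, which does not displace strands, or with too little Pol delta to make product alone. Its reach to other species, mispairs, PCNA-binding proteins or living cells is uncertain, so run the equivalent check in any related reconstitution. If your core mix makes product, measure the reaction lacking only nuclease before deciding what to subtract.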